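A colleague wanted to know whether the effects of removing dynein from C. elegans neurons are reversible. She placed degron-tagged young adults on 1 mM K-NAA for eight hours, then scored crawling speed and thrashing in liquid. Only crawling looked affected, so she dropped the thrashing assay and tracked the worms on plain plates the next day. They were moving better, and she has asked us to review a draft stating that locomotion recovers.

Repeat the washout with thrashing included, after establishing how long each behaviour takes to fail. A function can outlast its protein by many hours, and the protein may remain low for days once auxin is gone. Thrashing could have deteriorated unobserved while crawling improved.

Expose young adults continuously for durations from about 1 to 24 hours, staggering the starts so that all are tested at one age. Larval timings cannot substitute, because even the order of failure can change with stage. If thrashing needs more than eight hours to decline, its normal score at removal was to be expected.

Next, repeat the pulse and measure dynein, crawling and thrashing at removal and one and two days later, against controls of equal age. Add the hours of low protein during washout to those during exposure. If the total exceeds the thrashing delay, anticipate a possible late defect.

Report each behaviour separately. A defect that remains while dynein is still low does not establish permanent damage. This concern comes from kinesin-1, so dynein's timings need their own measurement.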